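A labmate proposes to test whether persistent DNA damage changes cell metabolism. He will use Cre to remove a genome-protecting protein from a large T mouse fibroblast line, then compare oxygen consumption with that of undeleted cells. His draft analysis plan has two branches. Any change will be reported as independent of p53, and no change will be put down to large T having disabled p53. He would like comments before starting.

Both branches rest on an assumption that he has not tested. After TRF2 deletion, large T mouse fibroblasts show a strong rise in Cdkn1a, induce the p53 target set and stop dividing. I suspect that the targets rise because the damage drives p53 harder than large T can restrain it. Other sustained, heavy damage could plausibly have the same effect, so he needs to look in his own cells.

He should set aside parallel cultures on the day of the metabolic assay, while damage is present, and confirm the deletion. He should then quantify Cdkn1a, Mdm2 and Gdf15 by PCR in triplicate, against both undeleted and Cre-only controls.

If they increase together, he cannot use large T to justify either conclusion. Since the increase need not mean full p53 activity, an important null result would be worth repeating in nonimmortalized cells. If they do not increase, he should ask his p53 questions in primary cells.

I would approve the metabolic assay with these samples added and both automatic conclusions removed.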